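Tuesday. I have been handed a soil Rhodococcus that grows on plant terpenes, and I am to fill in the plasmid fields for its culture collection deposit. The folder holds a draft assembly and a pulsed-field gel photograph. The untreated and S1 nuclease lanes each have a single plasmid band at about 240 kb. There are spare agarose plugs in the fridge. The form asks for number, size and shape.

Above all, I need a Southern blot of both lanes with the wells left on, probed separately for each candidate replicon. The photograph only gives me a lower bound. A circle of roughly 240 kb could be stuck in the untreated well, then land on the visible band once S1 opens it. Extra brightness would be a hint, but loading and copy number affect that too.

Where do I get probes? I'll go through every contig that won't join the chromosome, especially those with replication genes, pick unique regions and check for cross-hybridization. I mustn't dismiss overlap because contig lengths differ, since linear plasmids can assemble short.

If a probe marks the well before S1 and the band afterwards, I have a retained circle, which I'll confirm by outward PCR and junction sequencing.

What if it marks the band in both lanes? I still can't write "linear," because some circles do that. I'll choose an enzyme cutting once, well inside the putative ends. Two shorter pieces mean linear, though my probe may see only one, and one full-length piece means circular. The form waits until assembly and gel agree.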